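Reading "resistant" as "labelled" overcounts fluorescent Bacillus spores. Nearly all can retain a plasmid's resistance marker while many lack the glow of its tagged surface protein, which must also be made, mature and stay attached. Uneven copy number is one possible reason.

Similarly, cytomegalovirus can bind cells normally on ice although an inhibitor reduces the particles retained in the warm. The cold assay possibly captures only initial tethering. Both measurements certify an early requirement and leave later ones untested.

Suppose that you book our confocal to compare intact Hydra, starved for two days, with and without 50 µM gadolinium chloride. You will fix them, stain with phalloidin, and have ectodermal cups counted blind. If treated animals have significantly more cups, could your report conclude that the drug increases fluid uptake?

Your cups occupy the position of the marker or the tethered virus, with closure and cargo retention still ahead. Slow or abortive cups count just as productive ones do, so that report would claim uptake that you had never measured.

We advise writing only that cups increased. In intact Hydra this dose raises them markedly, without a detectable rise in filled macropinosomes after a 20-minute pulse, and the explanation remains open. For an uptake claim, pulse both groups with 5 µg/ml pHrodo dextran, wash, relax in 2% urethane and image immediately. Bring at least three preparations of about ten animals per condition. Please base bookings on control vesicle yields until your cargo counts justify fewer animals.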